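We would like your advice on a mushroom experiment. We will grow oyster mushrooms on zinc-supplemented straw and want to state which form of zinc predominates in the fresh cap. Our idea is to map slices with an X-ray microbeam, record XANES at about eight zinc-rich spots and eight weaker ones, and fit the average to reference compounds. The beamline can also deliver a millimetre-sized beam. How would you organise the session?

Build the session around a bulk spectrum, because an average of selected spots need not represent the cap. In zinc-rich spinach leaves, microbeam points can look similar while hotspots and ground tissue suggest different dominant ligands. The points may miss dilute zinc, or preparation and beamline differences may be responsible. Mushrooms need not behave that way, but it is a reason to check.

1. Stay at one beamline, calibrate against zinc foil, and use one set of standards for all fits. Keep the slices from drying, and compare successive scans for damage.

2. Map a representative slice and record your sixteen spectra. Mark each position on the map's intensity histogram, allowing for thickness.

3. Add up the background-subtracted counts of all pixels in the intensity range you sampled, and divide by the total for the map. This gives w, the share of zinc in that range. Assuming a species' fitted fraction f applies throughout the range, its overall fraction lies between w × f and w × f + 1 − w. Covering half the zinc therefore leaves an interval fifty percentage points wide.

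4. Use the large beam to measure a broad, representative area of the same intact slice. Protect the time for this step, since your claim concerns the whole cap.

5. Grind that tissue fresh and measure it again.

6. Fit the broad intact spectrum as a mixture of the point spectra. If no mixture works, the points missed a pool, so first try counting longer at faint positions or summing many weak spectra.

7. Compare the tissue before and after grinding. A change indicates a preparation artifact, and the broad intact measurement is then your first choice. Agreement among all the measurements supports treating the spots as representative.

State the cap's predominant form from the bulk fit, and present the spots as local results alongside their relative zinc loadings.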